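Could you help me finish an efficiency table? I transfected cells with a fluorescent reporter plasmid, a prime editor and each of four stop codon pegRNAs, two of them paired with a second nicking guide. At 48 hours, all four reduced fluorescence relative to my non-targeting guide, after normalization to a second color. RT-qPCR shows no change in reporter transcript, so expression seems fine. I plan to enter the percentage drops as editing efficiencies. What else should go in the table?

Your only reference is a guide that never brings the editor to the reporter. A nickase directed to that gene can modestly reduce its protein without writing anything, so your drops probably overstate editing. The second color corrects for delivery and cannot be assumed to remove this effect. Your RT-qPCR does not exclude it either, since it can occur at normal transcript levels. Its mechanism is unknown.

I would repeat the experiment this way.

1. Set up matched, replicated transfections of editor with the non-targeting guide, editor with each pegRNA, and Cas9 H840A nickase lacking reverse transcriptase with each pegRNA. That last group is the essential addition. You need four versions of it, and two must include the corresponding second nicking guide.
2. At about 48 hours, read fluorescence and harvest DNA in parallel.
3. Deep-sequence the amplicon around each target. Divide reads carrying exactly the intended edit by all aligned reads, and put that number in your efficiency column. Give indels their own column.
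4. Label the normalized signals N for non-targeting, K for nickase and P for editor plus pegRNA. Tabulate total loss as 1 − P/N, background as 1 − K/N, and editing-associated loss as approximately 1 − P/K.
5. Check that last value against sequencing across your replicates. Wherever they disagree, quote the sequencing.

Treat 1 − P/K cautiously, because it has not been validated. It supposes that the two effects multiply, that both enzymes produce the same background, and that edited copies emit nothing. Background may also explain only part of any gap, so do not borrow a correction factor from another pegRNA, reporter or cell type.

If the table is due before you can do this, head the column "Reporter protein reduction" and state that editing was not measured and is probably lower.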